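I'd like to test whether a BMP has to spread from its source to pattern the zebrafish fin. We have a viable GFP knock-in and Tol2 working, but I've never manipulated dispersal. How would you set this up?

I'd use Morphotrap, a membrane-anchored GFP nanobody, to hold the tagged BMP on the cells that make it. Build a Tol2 construct with the mCherry-tagged trap under a driver matching the BMP source, and work in knock-in homozygotes, since untagged ligand will escape. Check first that GFP stays on the mature ligand after processing and that homozygotes have normal fins.

Inject about 25 pg each of plasmid and transposase mRNA at the one-cell stage. Check in mosaic fish that GFP accumulates on trap cells, since a compatible tag doesn't guarantee capture. Then use two or three stable lines for phenotyping, allowing two generations. If the driver is active in early embryos, make the trap inducible with CreERT2 to avoid disrupting dorsoventral patterning.

Read out GFP distribution, pSmad1/5/9 or a BRE reporter, and fin morphology. Compare with knock-in siblings lacking the trap, trap-only fish, and a mutant or DMH1 treatment as your loss-of-signalling reference.

The key control is that signalling persists in or beside the source, because otherwise you may simply have inactivated the ligand. Local signalling with lost distant signalling and abnormal pattern argues that spread is required. Normal fins argue against it only if retention is convincing.

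Without a good source driver, transplant trap-expressing cells beside the source as a barrier. If the nanobody captures nothing, a receptor for your BMP in neighbouring tissue might serve as a partial sink, but confirm capture and watch for ectopic signalling or binding of other BMPs. Tethering the endogenous BMP is a useful independent test, but needs another knock-in.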